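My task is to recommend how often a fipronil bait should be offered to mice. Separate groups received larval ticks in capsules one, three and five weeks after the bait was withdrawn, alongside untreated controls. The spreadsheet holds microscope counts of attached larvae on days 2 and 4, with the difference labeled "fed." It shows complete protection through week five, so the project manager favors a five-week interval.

I cannot base an interval on that column. Microscopy overlooks feeders, and newly visible larvae conceal departures, so subtraction can hide fading protection. Completed feeding was never measured.

I need each challenge repeated with mice housed singly over water, collecting replete larvae twice daily until feeding ends. At each interval I will compute 100 × (control mean − treated mean) / control mean, then recompute with nymphs about eight weeks later. Individual yields and plasma fipronil sulfone will show whether one poorly dosed mouse explains the survivors. Any resulting schedule still needs field testing.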